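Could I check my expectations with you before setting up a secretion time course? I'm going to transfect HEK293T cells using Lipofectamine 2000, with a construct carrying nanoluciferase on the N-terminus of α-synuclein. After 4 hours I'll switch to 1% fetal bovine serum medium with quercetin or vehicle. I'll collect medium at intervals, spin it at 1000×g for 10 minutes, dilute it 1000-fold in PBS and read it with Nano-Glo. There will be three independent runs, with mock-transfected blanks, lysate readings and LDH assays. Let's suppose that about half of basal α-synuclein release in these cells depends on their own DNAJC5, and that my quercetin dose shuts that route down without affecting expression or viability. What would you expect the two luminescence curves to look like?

I'd expect both curves to start near the blank and climb, with the quercetin curve running at about half the vehicle signal once they are clear of background. They will probably bend upwards early on, as the cells build up reporter, and then rise more steadily.

My reasoning is that nanoluciferase is stable in medium, so you're reading cumulative release. The drug goes in at 4 hours, before much reporter has been made, so it acts over essentially the whole collection period. Removing a route that carries half the traffic then halves both the slope and the accumulated signal. The other routes keep working, so the treated curve keeps rising and the absolute gap widens.

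I do pause over the tag, since at 19 kDa it is larger than α-synuclein itself. To erase the difference, it would have to stop the fusion from using the DNAJC5 route. But α-synuclein is disordered, so a compact domain at one end leaves most of the chain exposed, and DNAJC5 handles several unrelated clients, including the much larger tau. There is no N-terminal signal peptide to mask, either. I see no good reason to expect a block, although the fusion's absolute release rate could differ somewhat from that of untagged protein.

As for quercetin affecting the light output, your dilution takes even tens of micromolar down to tens of nanomolar, where absorption or enzyme inhibition should be negligible. Given your assumptions, LDH should be low and matched, and the lysates should read about the same because only a small fraction of the protein leaves.

So subtract the mock blanks, normalise to lysate, and look for two rising curves with a quercetin-to-vehicle ratio settling around 0.5.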